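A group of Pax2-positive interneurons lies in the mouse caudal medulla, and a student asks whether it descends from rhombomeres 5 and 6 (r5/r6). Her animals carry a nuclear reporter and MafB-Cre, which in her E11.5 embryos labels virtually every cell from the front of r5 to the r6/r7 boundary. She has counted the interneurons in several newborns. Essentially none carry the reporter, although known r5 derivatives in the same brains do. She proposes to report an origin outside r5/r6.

Begin with how a cell acquires label. Cre removes a stop cassette from the reporter, and all descendants of that cell inherit the change. A neuron is therefore labeled if Cre acted in it or in any ancestor.

Let p be the fraction of the population that comes from r5/r6. Let c be the fraction of those cells whose progenitors lay within the driver's domain, and let e be the probability of recombination and detection inside that domain. Without late Cre expression, the expected labeled fraction is

F = p × c × e.

A value of F near zero implies a value of p near zero only if c and e are both substantial.

That condition can fail with TgHoxa3-Cre, which recombines r5 and rostral r6 but misses caudal r6. For a population born in the gap, c is zero, so F is zero even when p is one. An r5 control measures e and cannot expose the problem.

Here the driver is MafB-Cre, and the student has seen its label fill both segments with her own reporter. No part of r6 is left out, so the ordinary calculation applies.

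1. Set c to one, because the embryonic domain reaches the r6/r7 boundary.

2. Set e close to one, because virtually all cells in that domain are labeled and the reporter remains detectable at birth.

3. For each newborn, calculate F by dividing the reporter-positive, Pax2-positive cells in the group by all its Pax2-positive cells.

4. Rearrange to p = F / (c × e), which here makes p approximately equal to F, and thus approximately zero.

5. Consider late expression. MafB is active in some differentiated neurons and in microglia, but this can only add label and cannot explain its absence.

Her reading stands. She can report that the data support an origin outside r5/r6, showing the fraction for each animal alongside the embryonic domain.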